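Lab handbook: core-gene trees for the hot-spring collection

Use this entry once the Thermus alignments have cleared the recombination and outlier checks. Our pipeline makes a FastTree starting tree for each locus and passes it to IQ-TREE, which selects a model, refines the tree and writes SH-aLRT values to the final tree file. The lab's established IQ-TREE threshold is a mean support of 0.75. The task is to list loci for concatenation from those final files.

A hurried reader might see FastTree and raise the threshold, needlessly losing good loci.

1. Leave the threshold at 0.75. It becomes too permissive when applied to FastTree's own, much higher supports, but here IQ-TREE calculates the supports afresh.
2. Take the mean across every internal branch in each final file, because skipping zeros would inflate the score.
3. Divide by 100, because IQ-TREE writes percentages.
4. List the loci reaching 0.75, and log the program, models and share retained so that others can interpret the selection.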